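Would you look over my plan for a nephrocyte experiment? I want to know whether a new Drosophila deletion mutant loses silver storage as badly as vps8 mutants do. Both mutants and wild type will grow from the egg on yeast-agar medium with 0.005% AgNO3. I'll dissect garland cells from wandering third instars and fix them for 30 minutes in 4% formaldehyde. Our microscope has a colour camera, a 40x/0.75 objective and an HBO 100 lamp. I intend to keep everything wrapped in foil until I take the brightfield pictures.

Add a timed UV exposure just before photography. With foil protection alone, even your wild-type inclusions may be only yellowish, making them a poor reference for a mutant expected to look empty. Brief UV appears to turn such inclusions brown. Afterwards, you can expect obvious brown granules in wild type and next to none in vps8.

1. Rear some wild-type larvae on the same medium without silver.
2. Photograph spare silver-fed and silver-free normal cells before UV and after 10 and 20 seconds in total. Accept the browning as silver only if the silver-free cells gain no brown granules.
3. For the experiment itself, find the cells in brightfield to keep doses even.
4. Give every sample 10 seconds from the HBO 100 through a DAPI filter set, such as Zeiss 49, without changing the optics. Include the controls and any cells that seem blank.
5. Return to brightfield, hold the camera settings fixed, and merge several focal planes.

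A somewhat lighter brown would not establish a mild defect. Call the deletion severely affected if, like vps8, it shows almost no granules after this treatment.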